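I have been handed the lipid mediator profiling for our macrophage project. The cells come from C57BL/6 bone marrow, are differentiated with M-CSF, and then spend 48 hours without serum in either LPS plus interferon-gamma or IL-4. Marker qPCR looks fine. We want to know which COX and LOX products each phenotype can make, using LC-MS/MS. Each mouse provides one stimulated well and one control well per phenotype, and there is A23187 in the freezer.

My real decision is the trigger. A23187 at 2.5 µM for 15 minutes can be weak in these cells, so minor products could look absent. I will use sterile-filtered Staphylococcus aureus-conditioned medium, which tends to give substantially more COX and 5-, 12- and 15-LOX products.

I need one batch for everything. Each well of the six-well plates gets 1.5 mL PBS with 1 mM calcium chloride, then 15 µL conditioned medium (1% v/v), for 3 hours at 37 °C. Controls get uninoculated broth. Supernatants go into 3 mL ice-cold methanol with deuterated standards and sit at −20 °C for over 2 hours before centrifugation, acidification and C18 extraction.

The evidence is thin and labs disagree, so I must confirm induction by dividing protein-normalised stimulated amounts by control amounts for each product class. I also need a cell-free stimulus blank and a viability check. Poor induction or cell loss means titrating dose and time.

I will match the mice by sex, since female cells may make several times more.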